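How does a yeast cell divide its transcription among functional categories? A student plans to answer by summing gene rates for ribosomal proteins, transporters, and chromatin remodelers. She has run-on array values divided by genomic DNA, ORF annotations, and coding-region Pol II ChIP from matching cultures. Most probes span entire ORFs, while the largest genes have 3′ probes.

1. What would immediate summing get wrong? It would inflate categories rich in short genes, such as ribosomal proteins, because run-on declines with length more steeply than ChIP.

2. Would aligning the probe classes suffice? No, the excess slope survives within each.

3. What should she sum? She should z-score both log2 datasets and fit each against length by lowess, per probe class. With gap = run-on curve − ChIP curve, she sums 2^[(run-on z − gap) × SD + mean], using the run-on log2 statistics. Evidence covers one platform, so she should first confirm that her curves differ.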